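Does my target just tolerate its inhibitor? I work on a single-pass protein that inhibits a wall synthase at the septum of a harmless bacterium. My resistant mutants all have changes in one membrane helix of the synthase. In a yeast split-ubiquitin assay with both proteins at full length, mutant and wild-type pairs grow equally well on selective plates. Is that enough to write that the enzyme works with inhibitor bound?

Not yet. A full-length interaction signal can survive substitutions that abolish recruitment in native cells. Put each allele at its native locus and count the fraction of independently marked division rings containing fluorescent inhibitor, checking that the fusion is intact and equally abundant. Then, if a stable inhibitor segment localizes alone, repeat your yeast assay with it beside the whole protein. Rings lacking inhibitor and weaker segment binding favour lost recruitment, while continued recruitment keeps tolerance plausible. How often such assays mislead is unknown, so check your own pair.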